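Read hastily, normal protein import into a mutant yeast's peroxisomes says that the mutation is harmless. Yet the import carrier, Pex7, is so plentiful that a serious defect can stay hidden until its level is cut about tenfold. Any process with a large reserve can conceal damage this way.

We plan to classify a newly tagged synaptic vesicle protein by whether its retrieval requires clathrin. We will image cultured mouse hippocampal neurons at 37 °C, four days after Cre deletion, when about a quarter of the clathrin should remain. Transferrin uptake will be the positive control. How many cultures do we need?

That remaining quarter may act like the spare carrier, keeping traffic moving. More cultures would then give us a very precise absence of effect, and possibly the wrong classification.

At this depletion, vesicle retrieval can look normal although transferrin uptake is largely blocked. It can collapse at an eighth, even at 37 °C. Findings vary between laboratories, so spend your first cultures checking. Sample daily from day four until at least 90% is gone, measure clathrin by staining, and plot uptake, the new protein's retrieval and a standard vesicle reporter's retrieval against it. Then calculate your replicates from the scatter at the deepest depletion.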